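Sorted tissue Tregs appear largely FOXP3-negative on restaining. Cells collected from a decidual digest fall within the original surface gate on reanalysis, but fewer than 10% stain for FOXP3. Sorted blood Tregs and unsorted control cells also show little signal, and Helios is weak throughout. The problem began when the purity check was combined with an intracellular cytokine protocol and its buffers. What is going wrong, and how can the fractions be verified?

The cytokine buffers are almost certainly the cause. Formaldehyde fixation followed by saponin works for cytoplasmic cytokines but gives poor access to nuclear proteins such as FOXP3 and Helios. Both markers are weak even in the controls, so this stain says little about the purity of the sort.

Return to a transcription factor buffer set, such as the eBioscience Foxp3 set or BioLegend True-Nuclear. Stain with a fixable viability dye and surface antibodies first, then fix in freshly diluted fixative for 30 to 60 minutes, following the kit instructions. Wash twice in the matching permeabilisation buffer and stain in that buffer for 30 to 60 minutes at room temperature. FOXP3 clones 236A/E7 and 259D and Helios clone 22F6 are reliable choices.

To confirm the cause without spending sorted cells, split one PBMC sample between the two buffer systems with identical antibodies. The nuclear buffer should reveal a distinct FOXP3+ population of roughly 4 to 8% of CD4 cells, mostly Helios-positive. If both conditions fail, try fresh buffers and check the antibody conjugates and detector settings with capture beads.

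Then verify fresh aliquots of each fraction, since cells already fixed in the cytokine buffer may not be rescued. Include sorted blood Tregs, which should typically be at least 80 to 90% FOXP3+, and set the gate using CD25-negative conventional CD4 cells and a fluorescence-minus-one control. If cells are scarce, add distinguishably labelled carrier cells to reduce washing losses.

If blood staining recovers but the decidual fraction stays low, the surface gate probably includes activated conventional cells. Backgate FOXP3+ Helios+ cells in an unsorted digest and adjust it accordingly. FOXP3 TSDR methylation provides an independent check, bearing in mind that pure Tregs from female donors read only about 50% demethylated because of X inactivation.

In future, take the purity aliquot before stimulation. If cytokines must be measured in the same tube, use the transcription factor buffer throughout and check that each cytokine still stains adequately.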